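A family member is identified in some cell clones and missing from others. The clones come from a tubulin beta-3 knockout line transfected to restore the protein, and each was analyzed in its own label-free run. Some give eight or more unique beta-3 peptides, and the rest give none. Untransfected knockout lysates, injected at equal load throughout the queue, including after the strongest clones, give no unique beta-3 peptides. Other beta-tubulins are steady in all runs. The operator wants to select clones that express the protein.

No correction is needed. Peptide counting overcalls members of a close family when samples lacking the gene also produce their "unique" peptides. Calls then require both coverage of the distinguishable sequence and a comparison of peptide abundance. Here the knockout lysates contain the same relatives, pass through the same queue and yield nothing, so that background is not appearing in this experiment. Apply the usual two-peptide rule and keep the clones that pass. Record beta-3 as not detected in the others, whose steady tubulin signals argue against failed runs.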